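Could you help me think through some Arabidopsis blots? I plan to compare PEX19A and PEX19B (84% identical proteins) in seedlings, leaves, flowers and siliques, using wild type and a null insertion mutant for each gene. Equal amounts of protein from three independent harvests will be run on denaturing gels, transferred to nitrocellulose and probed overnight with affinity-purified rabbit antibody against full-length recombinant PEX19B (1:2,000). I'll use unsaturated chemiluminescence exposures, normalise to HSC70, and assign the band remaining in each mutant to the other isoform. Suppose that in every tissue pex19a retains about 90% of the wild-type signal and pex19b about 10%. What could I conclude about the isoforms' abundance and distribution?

The mutants tell you which gene supplies the signal, but converting signal into protein requires knowing how well the antibody sees each isoform. Yours was raised against PEX19B, and affinity purification doesn't equalise its response. At 84% identity, roughly one residue in six differs, and a polyclonal response can concentrate on a few epitopes. Some cross-reaction is likely, but a severalfold preference for PEX19B is quite plausible.

That is large enough to matter. If PEX19A gives one ninth as much signal per molecule, equal amounts of the two proteins would produce exactly your 90:10 split. A threefold preference would mean a true ratio of about 3:1. The same bias would recur in every tissue and harvest, and neither HSC70 normalisation nor unsaturated exposures would reveal it.

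I also considered whether one isoform rises when the other is lost, making the mutants poor guides to wild type. Your residual signals sum to about 100%, which argues against substantial compensation, although a change in weakly detected PEX19A could be hard to see. The faint band in pex19b could also include background, so check whether your antibody actually recognises recombinant PEX19A.

You could conclude that PEX19B is present in all four tissues and accounts for about 90% of the signal with this antibody. If the residual band is PEX19A, it is also present throughout, with no obvious change in the isoform ratio between organs. You couldn't yet conclude that PEX19B is nine times as abundant, or even that it is the major isoform. Run dilution series of quantified recombinant PEX19A and PEX19B on the same blot, ideally mixed into plant extract, and correct the signals using their response slopes. Targeted mass spectrometry with labelled isoform-specific peptide standards would also settle it.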